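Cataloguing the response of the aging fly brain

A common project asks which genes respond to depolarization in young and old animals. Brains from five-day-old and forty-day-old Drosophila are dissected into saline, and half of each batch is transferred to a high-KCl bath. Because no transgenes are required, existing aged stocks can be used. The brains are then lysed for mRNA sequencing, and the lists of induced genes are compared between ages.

The incubation should last about 90 minutes. It is tempting to borrow the one-hour harvest used after optogenetic or thermogenetic stimulation, but dissected brains induce activity-regulated genes more slowly in KCl. At one hour, the markers hr38 and sr have risen only modestly, and most hits are stress genes. An age comparison made then could largely describe differences in stress responses.

Prepare saline containing 85–90 mM KCl, removing an equivalent amount of NaCl to preserve osmolarity. Keep the brains in it throughout the incubation and lyse them immediately afterward. At each age, collect both freshly dissected brains and brains held in ordinary saline for 90 minutes. A time-zero control alone cannot separate potassium from incubation stress.

The recommended time rests on little evidence and may precede the peak. Where material permits, sample at 60, 90 and 120 minutes, and adopt the earliest time at which markers clearly exceed controls and stress genes no longer dominate. Finally, confirm important candidates with a second stimulus, since different ways of activating neurons yield largely different lists.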